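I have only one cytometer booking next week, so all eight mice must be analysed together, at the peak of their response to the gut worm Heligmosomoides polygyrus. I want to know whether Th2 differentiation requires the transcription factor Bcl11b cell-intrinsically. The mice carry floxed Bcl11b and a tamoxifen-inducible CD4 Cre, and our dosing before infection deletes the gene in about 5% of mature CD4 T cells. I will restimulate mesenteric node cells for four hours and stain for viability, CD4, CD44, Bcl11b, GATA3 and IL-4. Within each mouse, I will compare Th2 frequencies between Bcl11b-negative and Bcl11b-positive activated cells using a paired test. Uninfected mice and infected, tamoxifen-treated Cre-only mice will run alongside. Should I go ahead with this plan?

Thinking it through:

Your two populations share a node, a worm burden and tamoxifen exposure, and with 95% of CD4 T cells intact, the surrounding Th2 response should be essentially normal. That suits a cell-intrinsic question well. Effects of Cre itself are reasonably covered by your infected Cre-only mice.

Rarity could make the deleted population noisier, so consider some illustrative numbers. If CD4 T cells make up a quarter of the node and a fifth are activated, 5% deletion leaves 0.25% of all cells in your gate. A million live events gives about 2,500 cells, enough to estimate a frequency to within about two percentage points. Losing Bcl11b might also shift CD44 independently of infection, drawing bystanders into that gate, but uninfected floxed mice given the same dosing would reveal this.

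The two gates could differ in another way, however. Bcl11b is itself a T lineage marker, so selecting cells without it enriches for anything that is not a T cell, and your panel has no CD3 or TCRβ. Mesenteric nodes contain dendritic cells and lymphoid tissue inducer cells that express CD4 and CD44, have little or no Bcl11b, and would not score as Th2. Scatter gating removes only some of them. If they contributed just 0.1% of events beside your 0.25%, a true Th2 frequency of 30% would read as about 21%, while the positive gate stayed unchanged. That bias would point the same way in every mouse, so a paired test could make it look convincing. Cre-only mice would expose the background, but subtracting it across so few animals would be imprecise, and you have no second booking.

Go ahead with one addition: stain for CD3 or TCRβ, and gate on T cells before splitting by Bcl11b. I cannot say how large the contamination would be, but I am fairly sure it could mimic a partial requirement for the gene, and one antibody largely removes that risk.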